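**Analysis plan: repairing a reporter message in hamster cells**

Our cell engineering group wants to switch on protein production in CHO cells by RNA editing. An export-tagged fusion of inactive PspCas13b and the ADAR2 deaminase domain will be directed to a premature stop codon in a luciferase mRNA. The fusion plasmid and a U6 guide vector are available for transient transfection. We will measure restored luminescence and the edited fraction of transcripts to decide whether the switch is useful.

Because U6 guides largely remain nuclear and leave a cytoplasmic editor undersupplied, we will also express capped, exported guides from U1. We will assemble the human U1 promoter, an initial adenosine, a 30-nucleotide spacer, the direct repeat, the native downstream region and the 3′ box. No snRNA body will remain, so stem-loop 4 and the Sm site, which drives re-import, are excluded. Support for this design comes from human cell lines. Before judging the switch in hamster cells, we will therefore compare both promoters with identical spacers, each against its own non-targeting control.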